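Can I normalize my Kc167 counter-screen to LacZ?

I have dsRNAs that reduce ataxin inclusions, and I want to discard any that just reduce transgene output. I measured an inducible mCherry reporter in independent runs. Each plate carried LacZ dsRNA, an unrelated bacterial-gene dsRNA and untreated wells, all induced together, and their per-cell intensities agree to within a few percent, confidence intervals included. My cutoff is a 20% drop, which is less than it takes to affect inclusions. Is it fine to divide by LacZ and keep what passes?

Ratios like yours come from two sets of treated wells, so they reflect what the hit does and also what the control dsRNA does. Trouble arises when the control happens to silence a host gene needed for reporter expression. The denominator then shrinks, and hits that reduce expression look harmless.

You would see that as LacZ reading below both the untreated cells and the unrelated dsRNA. On your plates, all three agree far more closely than your 20% cutoff, and they do so in per-cell intensity, which picks up partial dimming. LacZ is therefore a sound baseline, so go ahead without any adjustment.

Divide each hit's background-subtracted intensity by its own plate's LacZ value, combine the ratios across runs, and retain hits that stay above 0.80, allowing for their uncertainty. Sort those by remaining expression change, so that the ones nearest 1 get attention first. As with any RNAi result, confirm the inclusion phenotype using a non-overlapping dsRNA against each gene before you attribute the effect to that gene.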